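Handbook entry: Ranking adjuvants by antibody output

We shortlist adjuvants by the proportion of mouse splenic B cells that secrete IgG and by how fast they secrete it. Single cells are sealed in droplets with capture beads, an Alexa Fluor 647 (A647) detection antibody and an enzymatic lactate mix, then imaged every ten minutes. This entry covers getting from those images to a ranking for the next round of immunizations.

1. Run each group's live cells with and without lactate mix. Together, cells and mix can destroy A647 throughout a droplet, which cell-free standards cannot reveal.
2. Track whole-droplet intensity, I, because bead-to-droplet ratios can conceal fading. Calculate loss (%) = 100 × (first I − lowest subsequent I) / first I.
3. Flag losses above the median plus three standard deviations of occupied, mix-free droplets, since these define normal variation. Inspect flags for tracking and stitching errors.
4. Check neighboring empty droplets for photobleaching, and cell-free droplets containing mix and lactate for fading from the reaction alone.
5. Check that about 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets, returns flagging to baseline. This tests for oxidation but is only diagnostic, since it may alter cells and lactate chemistry.
6. Report each group's flagged fraction, recording that IgG as unmeasurable. Anywhere from a tenth to over half may fade, depending on immunization and timing, so entering zeros could reorder the adjuvants.
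7. Compare unflagged secretor frequencies and rates with mix-free values. If fading is common, rank using mix-free runs, because exclusion favors cells releasing less lactate.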